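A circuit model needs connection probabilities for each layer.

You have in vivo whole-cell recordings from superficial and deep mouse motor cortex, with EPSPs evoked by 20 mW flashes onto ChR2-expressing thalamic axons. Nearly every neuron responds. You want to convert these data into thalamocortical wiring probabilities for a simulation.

Spiking was intact, so some responders may be driven through neighbors, inflating your probabilities. At this light power, direct EPSPs in vivo outlast tetrodotoxin (TTX) without the 4-aminopyridine that slices require.

In roughly 15 additional cells, measure onset, apply 1 mM TTX alone topically, confirm that injected current evokes no spikes, and repeat identical flashes. Find the pre-drug latency separating retained from abolished EPSPs, expecting about 5 ms. Recalibrate for deep layers. Count only existing cells below the cutoff as connected, allowing that weak inputs may be missed. If latencies overlap substantially, use only TTX-tested cells.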